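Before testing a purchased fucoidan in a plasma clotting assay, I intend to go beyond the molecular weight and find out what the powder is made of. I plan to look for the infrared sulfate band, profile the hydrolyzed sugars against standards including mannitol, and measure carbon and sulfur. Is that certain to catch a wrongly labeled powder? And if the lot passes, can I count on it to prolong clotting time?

It will catch both known problems. One is a powder with a convincing size and carbohydrate bands but almost no sulfur and only mannitol as detectable sugar. The other is glucose-rich material, which can pass the sulfate band screen but is exposed by your sugar and sulfur analyses. Require fucose as a major sugar and substantial sulfate, estimating sulfates per sugar as 2.25 × (%S/%C). Fucose-rich kelp products come close to one.

Passing establishes identity, but it doesn't guarantee longer clotting times. Run your checks, replace the lot if it fails, and measure clotting if it passes.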